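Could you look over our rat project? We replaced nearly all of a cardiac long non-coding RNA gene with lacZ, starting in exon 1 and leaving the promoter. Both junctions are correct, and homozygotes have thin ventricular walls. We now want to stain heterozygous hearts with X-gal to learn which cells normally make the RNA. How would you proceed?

First establish that this allele reports. An exon 1 replacement can cause a phenotype yet fail to stain despite its intact promoter. Mouse Hotair behaves this way, although its exon 2 allele reports faithfully. That evidence covers one locus, so treat your rat line as unvalidated.

Stain a few heterozygous hearts beside wild types and a proven lacZ control, and check age-matched wild types by in situ hybridization. If the control stains and the RNA is present but heterozygotes stay blank, keep your deletion for phenotyping. Map expression by hybridization or with an exon 2 allele.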